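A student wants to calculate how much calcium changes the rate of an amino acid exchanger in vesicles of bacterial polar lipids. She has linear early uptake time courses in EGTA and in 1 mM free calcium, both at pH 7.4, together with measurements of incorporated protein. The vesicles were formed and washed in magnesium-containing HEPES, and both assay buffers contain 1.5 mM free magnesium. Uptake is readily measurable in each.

Early uptake is approximately time × protein amount × turnover × the fraction of protein in working vesicles. Dividing one condition's slope by the other's isolates turnover only if that fraction stays constant.

It can collapse when chelation leaves anionic lipids without divalent counter-charges at low salt. Here, matched magnesium supplies those charges throughout, so the fraction should cancel and the usual calculation applies.

Subtract background, fit each slope and divide by moles of incorporated protein. Report the calcium rate divided by the EGTA rate, with a confidence interval from replicates.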